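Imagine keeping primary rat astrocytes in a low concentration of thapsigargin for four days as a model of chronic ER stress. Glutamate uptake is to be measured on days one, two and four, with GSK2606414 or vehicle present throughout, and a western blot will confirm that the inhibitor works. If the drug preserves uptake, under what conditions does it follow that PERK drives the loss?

A difference between drug and vehicle reflects everything the drug has changed by the time of measurement. Assigning it to PERK therefore assumes that the neighboring stress sensors are spared.

That assumption can fail with time. In Zika-infected human lung epithelial cells, GSK2606414 blocks PERK and initially spares IRE1α, but partially lowers IRE1α phosphorylation from about two days. Whether chemically stressed astrocytes do likewise is unsettled, so selectivity cannot be assumed here.

A PERK blot carries no information about IRE1α, and an early blot cannot see a late change. It follows that both sensors must be read on day four, with drug and vehicle. Read PERK by band shift. Since a phospho-band also depends on protein abundance, calculate R = phospho-IRE1α / total IRE1α. Since baselines drift, divide R by its value in unstressed day-four vehicle cultures.

A lower R with drug calls for earlier blots and for reporting a treatment that affects both sensors. The result you need is blocked PERK with unchanged R across three independent repeats. That makes this confound unlikely, so on seeing it, attribute the day-four difference to PERK.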